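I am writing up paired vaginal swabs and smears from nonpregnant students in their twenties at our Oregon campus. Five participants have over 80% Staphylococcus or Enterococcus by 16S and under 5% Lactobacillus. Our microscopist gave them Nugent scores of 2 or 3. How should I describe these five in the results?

Such pairs may arise because sequencing measures proportions while microscopy counts cells, and a few Lactobacillus-like rods per field can hold a score down. That explanation is untested, but 0–3 is the commonest result for these communities, even though the scoring rules suggest 4–6.

Keep both measurements. Group the participants provisionally by dominant genus, and report each group's blinded scores separately. Have any doubtful slide reread for rods and cocci before suspecting error. Describe these women as having low scores without Lactobacillus dominance, and draw no conclusion about their health.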